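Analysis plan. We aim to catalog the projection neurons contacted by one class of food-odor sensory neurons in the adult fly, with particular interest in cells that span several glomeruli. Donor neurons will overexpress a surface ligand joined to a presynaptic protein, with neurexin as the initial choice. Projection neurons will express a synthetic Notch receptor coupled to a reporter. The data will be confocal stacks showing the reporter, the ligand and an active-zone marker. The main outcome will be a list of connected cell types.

A list taken straight from the reporter channel could include neurons that receive no donor synapses. Neurexin fusions can label the wrong glomeruli even when they sit at active zones. Our main suspicion falls on ligand elsewhere on the axon, though we would not rule out a plain excess of active ligand.

Because labs report differing results, each construct must qualify in our hands. We will test neurexin, synaptobrevin and syndecan fusions separately in 10–20 lobes each. The latter two keep uniglomerular labeling within donor glomeruli. The qualifying measure will be the number of labeled uniglomerular neurons outside the donor glomerulus, compared with driverless controls. For an excess, our first try will be a change of domain or dose, followed by retesting.

Where known partners are absent, we will stain for the receptor, add a second ligand copy and requalify the line. Doubling synaptobrevin ligand can reveal a multiglomerular partner that one copy misses.

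Only ligands that label expected partners without excess mismatches will feed the catalog. We will report each type's labeling frequency and enter new types as candidates pending electron microscopy or paired recordings.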